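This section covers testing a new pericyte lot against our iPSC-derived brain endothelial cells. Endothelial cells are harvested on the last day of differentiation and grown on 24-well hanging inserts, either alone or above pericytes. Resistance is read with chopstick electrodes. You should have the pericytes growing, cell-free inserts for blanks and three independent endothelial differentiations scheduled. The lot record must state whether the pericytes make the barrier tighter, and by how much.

1. Harvest with Accutase for 15–20 minutes and pool the cells. **Seed with 10 µM Y-27632, although they were never frozen.** Plain medium can halve the control's resistance, and pericytes then get credit for reversing plating damage.
2. Include inhibitor-free inserts, alone and in coculture, because this behavior is not established for every line.
3. Use collagen IV/fibronectin-coated filters with no pericytes on the seeding face, where they can nearly abolish resistance.
4. Withdraw the drug from both chambers at 24 hours, before coculture, so that pericytes never encounter it.
5. Start at one pericyte per five endothelial cells. Use endothelial medium throughout, since pericyte medium does not maintain the barrier.
6. Read duplicates daily for a week to catch early decline. Subtract the blank and multiply by membrane area. Log absolute peaks and curves scaled to each differentiation's monoculture peak.
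7. Credit the lot with enhancement only if it exceeds a high, steady, inhibitor-treated control. Catching up to that control counts as rescue. Never approve controls by appearance, because weakened ones also reach confluence.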